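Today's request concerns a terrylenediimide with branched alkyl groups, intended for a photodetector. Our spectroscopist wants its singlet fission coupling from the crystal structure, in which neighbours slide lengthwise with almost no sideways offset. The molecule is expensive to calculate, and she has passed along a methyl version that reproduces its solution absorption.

Matching absorption tells me little about coupling. In perylenediimides, chains resting over a neighbour's π core can change the coupling as much as twofold, and methyl loses that contact. I will look for such contacts in the intact dimer and keep each branch through the atoms involved, never less than ethyl, without moving anything. I cannot assume that experience transfers to this core or to branched chains. I will therefore calculate trimmed and complete couplings at one affordable level, restoring carbons until they agree.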